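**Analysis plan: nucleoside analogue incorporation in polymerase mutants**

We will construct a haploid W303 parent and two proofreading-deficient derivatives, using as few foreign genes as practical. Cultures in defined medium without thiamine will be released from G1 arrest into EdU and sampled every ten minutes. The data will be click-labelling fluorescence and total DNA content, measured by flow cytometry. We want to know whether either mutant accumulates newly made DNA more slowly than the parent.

**Strain design.** All strains will receive the standard combination of the hENT1 transporter and thymidine kinase, integrated at the same locus. A foreign transporter is dispensable when the aim is to sensitise W303 to araA and araC on this medium, since human adenosine kinase and deoxycytidine kinase achieve that by themselves. Our analogue is EdU, a thymidine label, for which the conventional design remains correct.

**Controls.** Each strain will have a matched culture without EdU to define background fluorescence. We will confirm single-copy integration, so that cassette dosage does not confound the comparison, and process all genotypes together in each click reaction batch.

**Calculation.** After gating on single cells, we will subtract the median fluorescence of the unlabelled control from that of each labelled sample. We will plot the corrected signal against time and estimate its slope during S phase. Independent cultures will count as replicates, and DNA content will help distinguish late entry from slow progression.

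**Decision.** We will call a mutant slower if its slope is reproducibly below the parent's and its DNA content also takes longer to double.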